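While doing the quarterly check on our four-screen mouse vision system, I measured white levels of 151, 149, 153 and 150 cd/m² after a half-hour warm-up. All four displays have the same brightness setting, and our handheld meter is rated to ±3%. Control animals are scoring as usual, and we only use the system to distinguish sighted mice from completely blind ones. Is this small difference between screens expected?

Yes, that's entirely expected, and your screens are well matched. The readings average about 151 cd/m², and the furthest is only 1.5% from that. Displays at the same brightness setting commonly differ by more, and simply repositioning a handheld meter can shift a reading by a similar amount. The spread is also small against your meter's ±3% rating.

A difference this size won't affect whether a mouse scores as sighted or completely blind, and your normal control results agree with that. I'd leave the settings alone, log the four values as a pass and carry on testing. Next quarter, use the same warm-up and meter position so the numbers are comparable.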